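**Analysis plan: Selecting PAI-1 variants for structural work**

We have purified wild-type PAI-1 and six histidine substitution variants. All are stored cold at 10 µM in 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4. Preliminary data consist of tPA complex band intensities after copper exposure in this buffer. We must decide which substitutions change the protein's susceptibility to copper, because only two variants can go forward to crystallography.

The conventional analysis would compare the variants in their storage buffer, but its ammonium sulfate suppresses copper inactivation and could make all of them look resistant. The 30-minute midpoint is expected to exceed 1000 µM copper at 250 mM salt, compared with about 150 µM at 100 mM. Selection will therefore rest on new measurements at 100 mM.

**Preparation.** Proteins will stay cold in high salt until use. We will then combine 40 µL of stock with 60 µL of 17 mM MOPS containing copper, giving 4 µM protein, 50 mM MOPS and 100 mM ammonium sulfate. Solutions will be corrected beforehand to give pH 7.4 at 37 °C, since copper acidifies them. Final salt will be identical for every variant.

**Measurement.** Samples will receive zero or 5–1000 µM CuSO₄ for exactly 30 minutes at 37 °C. We will add equimolar tPA and quantify the complex by non-reducing SDS-PAGE.

**Calculation.** Each background-subtracted intensity will be divided by that variant's identically incubated copper-free control, because even wild type loses about a quarter of its activity without copper. Midpoints will be interpolated against log copper concentration.

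**Verification.** The expected midpoints are thinly supported, and recovery after dilution cannot be assumed. We will first titrate wild type in both buffers after the full cold hold. A flat curve will prompt a check of final salt before any increase in copper.

**Selection.** Substitutions may alter baseline stability, so we will also measure half-lives in low salt, with and without a common copper dose chosen from the wild-type curve. Each rate equals ln 2 divided by the half-life. The normalised remaining fraction is approximately exp[−(k − k₀)t], where k and k₀ are the rates with and without copper. The two variants whose k − k₀ differs most from wild type will advance, with their baseline rates reported alongside.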